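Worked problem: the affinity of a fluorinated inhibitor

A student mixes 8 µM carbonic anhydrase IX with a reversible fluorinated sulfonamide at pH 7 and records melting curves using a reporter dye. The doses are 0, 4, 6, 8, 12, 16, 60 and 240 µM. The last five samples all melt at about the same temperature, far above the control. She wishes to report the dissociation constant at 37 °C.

The calculation should rest on the control and the 8 µM sample, provided the active enzyme concentration is confirmed. Equilibrium theory requires Tm to increase beyond saturation. A regression through all eight samples can accommodate the level region only by weakening the affinity, often around tenfold.

Let T₀ and Tm be the two chosen melting temperatures in kelvin. Known unfolding parameters give the unfolding constant:

Ku = exp{−[ΔHu(1 − Tm/T₀) + ΔCp(Tm − T₀ − Tm ln(Tm/T₀))]/RTm}

With total ligand Lt and protein Pt both 8 × 10⁻⁶ M, and a fixed binding enthalpy ΔHb, it follows that:

Kd(310 K) = [Lt/(Ku − 1) − Pt/(2Ku)] exp[(ΔHb/R)(1/310 − 1/Tm)]

Slow dissociation is the suspected cause of the leveling, but the procedure is empirical and narrowly tested. The student therefore lowers the affinity with a second titration at pH 5, using unfolding parameters appropriate to it. Dividing each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)) removes the protonation effects of the sulfonamide (pKs) and zinc-bound water (pKz). Intrinsic values within about a factor of two support her estimate.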